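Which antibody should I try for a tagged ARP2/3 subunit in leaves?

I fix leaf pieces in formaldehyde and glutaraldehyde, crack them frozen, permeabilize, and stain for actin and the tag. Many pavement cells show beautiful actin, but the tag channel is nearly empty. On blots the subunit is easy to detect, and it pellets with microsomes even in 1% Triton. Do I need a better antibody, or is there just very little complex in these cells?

Change the fixation before buying anything. Good actin labeling shows that antibodies got in, so suspect that ARP2/3 got out. Detergent can strip it from aldehyde-fixed cells even though it resists Triton in microsomes.

Anchor it with the amine-to-thiol crosslinker MBS, dissolved in dry DMSO and diluted just before use. Make a base buffer of 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9. Avoid Tris, glycine and thiols, which consume MBS.

At room temperature, soak the leaves for 20 minutes in buffer with 400 µM MBS and no aldehyde. Move them for one hour into buffer with 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Wash twice, shatter, and give them an hour in PBS with 0.1% Triton, which the complex now tolerates. Quench with 50 mM glycine and apply primary antibody overnight at 4°C.

Don't count on saponin to replace the crosslinking, as that has not been shown. This advice rests on one laboratory's experience, so image no-MBS and untagged controls at the same settings.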